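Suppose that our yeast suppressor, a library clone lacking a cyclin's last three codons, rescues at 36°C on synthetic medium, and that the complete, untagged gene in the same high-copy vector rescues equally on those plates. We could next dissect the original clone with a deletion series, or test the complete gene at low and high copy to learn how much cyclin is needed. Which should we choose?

Review. The original clone makes a protein with a foreign extension, and extensions can contribute behaviour of their own. The tag mNeonGreen, for instance, forms spots unaided in worm neurons, probably by aggregating. In suppressor screens, a vector-derived tail can generate rescue, and an epitope can falsely confirm it.

For that to mislead you, rescue must depend on the altered end. Your complete gene has its natural end and works equally well under identical conditions, which supports ordinary dosage suppression.

Choose the copy-number comparison, using the same medium and temperature. No junction variants are needed before attributing this rescue to extra wild-type cyclin.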